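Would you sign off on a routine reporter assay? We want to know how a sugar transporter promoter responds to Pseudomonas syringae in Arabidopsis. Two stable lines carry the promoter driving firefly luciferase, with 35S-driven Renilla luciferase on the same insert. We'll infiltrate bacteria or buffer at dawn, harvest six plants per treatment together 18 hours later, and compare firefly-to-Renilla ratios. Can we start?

Daily rhythms in sugar transport won't confound the comparison, since both treatments are harvested together. However, you are dividing by a standard that experiences the treatment too. Any response in such a standard appears, inverted, in the result. If Renilla halves, an unchanged promoter looks induced twofold. If Renilla rises, you see false repression, and if both signals sink together, you may see nothing.

A 35S reporter can't be presumed constant in Pseudomonas-infiltrated leaves. Over about a day its output may weaken, hold or strengthen. Reports conflict, with no known explanation, so find out what yours does before relying on it.

Run both lines with untreated, buffer and infected leaves, using your intended dose and the 18-hour harvest. Examine the two luciferases separately per leaf area, and measure their transcripts against references shown to be unaffected by infection. Another 35S reporter won't serve. Divide infected Renilla by mock Renilla. If this stays near one in both lines, use your ratio for that time point. Otherwise, normalise firefly to a validated reference, and don't call a shared decline promoter-specific. Should you later overexpress the transporter, make the comparison with infected wild type as well, because native induction can erase a transgene's transcript advantage.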